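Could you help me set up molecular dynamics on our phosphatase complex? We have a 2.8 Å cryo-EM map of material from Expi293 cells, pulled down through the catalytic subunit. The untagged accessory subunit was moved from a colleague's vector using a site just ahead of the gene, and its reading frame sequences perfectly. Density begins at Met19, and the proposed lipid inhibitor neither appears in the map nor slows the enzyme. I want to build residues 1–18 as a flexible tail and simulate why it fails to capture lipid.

A good map with an invisible terminus can arise from mobile residues or from residues that were never made. Bases carried over ahead of a correct gene may shift initiation to an internal methionine, and the shorter subunit can still assemble. Density beginning at Met19, together with lost inhibition, makes that worth testing before you simulate a tail your particles may lack.

Reclone with only a Kozak element between the cloning site and the start codon, keeping the native second residue and adding no N-terminal tag. Make another construct that starts at Met19, and sequence both from the promoter through the downstream junction.

Run both purified complexes beside your microscopy sample on a gel that resolves 2 kDa. Intact subunit should form one band above the control. Then compare specific activity and lipid dose response, including enzyme alone.

The mechanism is unproven, so settle any doubt by mass spectrometry. If your original sample matches the deletion, collect a new map from intact material. Simulate the tail only once you know it is there.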